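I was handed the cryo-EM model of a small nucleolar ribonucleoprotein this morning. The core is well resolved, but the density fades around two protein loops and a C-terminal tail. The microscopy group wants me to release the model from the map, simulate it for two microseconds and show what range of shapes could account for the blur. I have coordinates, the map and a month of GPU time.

I could easily mistake damage for the motion they want. Polarizable O3P water with ff19SB/OL3 can unravel loops and tails within hundreds of nanoseconds, so I'll use fixed charges. OPC needs watching too, since interfaces and intricate RNA folds can give way after 500 ns. The evidence is sparse, so I'll check this particle with replicas of both ff19SB/OL3 in OPC and ff14SB/OL3 in SPC/E. I'll track interface and RNA tertiary contacts throughout, calculate protein RMSD separately, and view every mobile segment before letting it explain weak density.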